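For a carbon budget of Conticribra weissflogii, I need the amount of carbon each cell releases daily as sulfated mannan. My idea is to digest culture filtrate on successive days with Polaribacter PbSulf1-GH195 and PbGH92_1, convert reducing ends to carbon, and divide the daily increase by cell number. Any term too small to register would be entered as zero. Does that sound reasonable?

A zero could erase real carbon. These enzymes can give nothing in unpurified C. weissflogii medium despite digesting pure mannan, although the evidence is informal and the cause unsettled. Concentrate and purify the mannan by anion exchange: wash through 1.2 M NaCl, collect 1.35–2.5 M and desalt. Correct for concentration and for losing about a fifth. Check that a pure mannan spike adds equal signal in sample and buffer, and that a dilution series reaches levels relevant to your budget. If both hold, enter a blank as "not detected" with its limit. Otherwise, leave the term unresolved, enrich again and retest.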